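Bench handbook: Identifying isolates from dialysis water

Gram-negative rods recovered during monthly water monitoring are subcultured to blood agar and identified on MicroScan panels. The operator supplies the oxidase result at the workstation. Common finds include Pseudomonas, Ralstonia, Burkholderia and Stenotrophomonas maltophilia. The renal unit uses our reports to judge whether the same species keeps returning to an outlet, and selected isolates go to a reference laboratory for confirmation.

Passing the Pseudomonas aeruginosa and Escherichia coli controls does not establish how an oxidase product behaves with S. maltophilia. Brands can disagree on this species, and a positive entry is enough to turn it into another non-fermenter on the report.

1. Stock oxidase products from two manufacturers. A product cannot reveal its own bias, however often it is repeated.
2. Verify both on the standard controls and on several independently confirmed S. maltophilia, preferably at least ten. This is the most important step, and a single strain may hide the difference. Sample the same overnight blood agar growth and observe each maker's reading time, so that the comparison is fair.
3. Adopt the product that gives negatives with S. maltophilia while detecting the positive control. Store a discordant isolate, since it challenges new lots in a way that ordinary controls cannot.
4. Whenever a product prone to unexpected positives has to be used, check every positive with the other product. You cannot yet know which water isolates are S. maltophilia.
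5. Record both readings and, when they conflict, enter the one from the better-verified product. This rule is fixed in advance so that an expected or reference name never dictates the result. Retain positives found by both products, because truly positive strains exist.
6. When a non-fermenter's name conflicts with the reference report, use the second product before setting up a fresh panel. Recalculate the biotype from that reading and the original wells. If the correct species returns at 85% probability or higher, oxidase is the likely source, since nothing else changed.
7. Log brands, lot numbers and agreement with the reference laboratory both before and after retesting. Count oxidase-driven errors separately so that the panels are not blamed for them.

These precautions rest on limited evidence and have not been formally validated. Track the disagreement rate at this bench. The effect has not been reported for the other species listed.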